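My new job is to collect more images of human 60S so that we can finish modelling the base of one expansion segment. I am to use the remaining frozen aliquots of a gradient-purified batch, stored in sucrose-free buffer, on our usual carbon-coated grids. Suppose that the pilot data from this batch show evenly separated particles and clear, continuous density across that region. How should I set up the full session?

My target is peripheral, so I should consider the preparation. Large subunits frozen and prepared with little sucrose can aggregate and lose outer rRNA order while the core looks excellent. Clumps or a faint target would send me back to make a batch with sucrose retained.

Here, though, the pilot shows dispersed particles and clear density exactly where I need it, from the same stock. There is nothing for a buffer change to fix. I will thaw another aliquot, repeat the pilot's grid conditions and collect the full dataset.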